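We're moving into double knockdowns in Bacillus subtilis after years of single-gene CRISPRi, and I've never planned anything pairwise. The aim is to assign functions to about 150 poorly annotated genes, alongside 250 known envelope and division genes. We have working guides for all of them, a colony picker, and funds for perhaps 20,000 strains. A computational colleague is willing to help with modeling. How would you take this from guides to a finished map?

I'd cross all 400 genes against about 40 shared anchors, giving 16,000 strains with directly comparable profiles. Random pairs would leave two genes only about 16 shared partners. Anchors don't always predict better, so have your colleague simulate both designs on a finished map first.

1. Choose anchors spanning envelope and division pathways.
2. Integrate guides at separate loci, such as amyE and thrC, with inducible dCas9. Transform without inducer to limit suppressors.
3. Pilot 200 doubles, including known interactions, aiming for single knockdowns 10 to 30% below normal growth.
4. Pin four replicates, including every guide paired with a nontargeting control.
5. Correct colony sizes for position, then score against the product of single fitnesses.
6. Have your colleague match unknowns to known profiles, testing accuracy by hiding known annotations.
7. Spend the remainder on independent guides and follow-up pairs, confirming with microscopy.

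If sequencing is affordable, pooled dual guides could cover all 79,800 pairs.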